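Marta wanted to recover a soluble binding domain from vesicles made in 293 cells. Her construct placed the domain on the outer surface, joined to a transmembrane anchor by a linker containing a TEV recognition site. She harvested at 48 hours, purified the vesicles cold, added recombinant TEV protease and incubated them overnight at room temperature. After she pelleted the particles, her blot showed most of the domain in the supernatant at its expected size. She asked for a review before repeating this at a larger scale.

Marta's procedure is sound, and she can scale it up. Release after purification is unreliable when it depends on a self-cleaving NS3 cassette inside the vesicle. In that arrangement, cargo loaded under asunaprevir stays anchored through later warm incubation, and the remedy is to produce the vesicles without inhibitor.

Her cleavage site faces the buffer, and she supplies active enzyme herself. Nothing depends on an enclosed protease restarting, so this is an ordinary digest whose extent she can control with time and enzyme dose. Keeping the fusion intact through purification is useful, since it carries the domain away from contaminants in the medium.

For the larger batch, she should retain the same buffer, temperature and ratio of enzyme to substrate. An aliquot incubated without TEV will reveal any background shedding. She should blot equivalent proportions of pellet and supernatant, and calculate release as free signal divided by free plus fusion signal. If much fusion remains, more enzyme or a longer digest is a sensible response. She can then remove the TEV by chromatography and check binding activity.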